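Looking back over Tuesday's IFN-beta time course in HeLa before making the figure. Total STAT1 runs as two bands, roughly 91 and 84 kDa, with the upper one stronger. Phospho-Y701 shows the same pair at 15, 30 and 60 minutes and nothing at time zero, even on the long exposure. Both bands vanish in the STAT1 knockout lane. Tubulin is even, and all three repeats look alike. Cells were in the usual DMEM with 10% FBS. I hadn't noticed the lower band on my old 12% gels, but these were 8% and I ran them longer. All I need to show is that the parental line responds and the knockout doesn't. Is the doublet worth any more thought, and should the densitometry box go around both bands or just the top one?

The doublet needs no more thought. Those sizes match STAT1α (91 kDa) and STAT1β (84 kDa), the two normal splice forms. Both carry Y701, their loss in the knockout confirms they are STAT1, and your longer 8% run simply separated them.

Draw one box around both bands, keeping its size and the background subtraction the same across lanes, and use an unsaturated exposure. For the parental time course, divide phospho-STAT1 by total STAT1 measured the same way. Report the knockout as not detected, since a ratio there would only be noise over noise.

Keep both bands in the crop, label them α and β, show tubulin underneath, and mention in the legend that the isoforms were quantified together.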